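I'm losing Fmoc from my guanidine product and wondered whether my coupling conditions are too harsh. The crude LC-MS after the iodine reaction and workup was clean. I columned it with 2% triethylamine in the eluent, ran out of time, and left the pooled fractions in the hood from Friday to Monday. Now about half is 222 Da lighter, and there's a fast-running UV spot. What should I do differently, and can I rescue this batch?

Your coupling is fine, as the clean crude shows. The Fmoc came off during the weekend in triethylamine, which cleaves it slowly and can become more concentrated as the solvent evaporates. The 222 Da loss is Fmoc, and the fast spot is dibenzofulvene.

The batch is probably recoverable. Remove the base now by diluting with DCM, washing with pH 6 to 7 phosphate buffer, drying and evaporating below 30 °C. Keep the washes until you've checked them, because the deprotected guanidine is much more polar. A short column will then recover the intact half.

You can try reprotecting the rest with Fmoc-OSu or Fmoc-Cl (about 1.1 equivalents) and DIPEA in DCM, starting at 0 °C. Test a few milligrams and compare with authentic product, since guanidines can acylate twice or on a different nitrogen. If the next step tolerates the free guanidine, it may be simpler to deprotect everything and carry on.

Next time, leave triethylamine out of the eluent. If you need it to preserve a trityl group, pretreat the silica with 1% triethylamine, flush with several column volumes of plain eluent, and run the column promptly. Evaporate the fractions that day, chase with toluene and store the solid at −20 °C. When time is short, stop before the column and freeze the dry, washed crude.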